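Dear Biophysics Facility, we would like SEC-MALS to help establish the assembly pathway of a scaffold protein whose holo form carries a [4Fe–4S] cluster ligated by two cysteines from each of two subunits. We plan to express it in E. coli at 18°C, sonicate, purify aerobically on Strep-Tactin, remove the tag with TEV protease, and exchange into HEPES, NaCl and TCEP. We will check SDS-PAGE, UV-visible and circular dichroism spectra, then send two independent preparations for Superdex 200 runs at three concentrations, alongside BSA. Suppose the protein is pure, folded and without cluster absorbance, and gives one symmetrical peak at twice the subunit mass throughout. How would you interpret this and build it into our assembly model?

Your result would establish a stable dimer over the concentrations tested, since MALS measures mass independently of shape. Its place in the pathway depends on what holds it together.

Tag-driven association is unlikely after TEV cleavage, and a retained [4Fe–4S] cluster should show visible absorbance at adequate protein concentration. Sonication and aerobic handling could create disulfides between the vacant cysteines, but fresh TCEP should reduce accessible ones, making that a lesser concern.

However, keeping those cysteines reduced also keeps them ready to bind metal. Two thiolates from each subunit make an excellent tetrahedral site for zinc, which could enter during expression or be picked up from buffers after oxygen destroys the cluster. TCEP, unlike DTT, competes poorly for zinc, and none of your stated steps would reliably remove it. A single zinc ion could then bridge the subunits exactly where the cluster belongs. It has no visible absorbance, adds only about 65 Da, and would normally be lost on SDS-PAGE. The protein would look pure, folded, cluster-free and dimeric at every concentration, and both preparations would probably agree because they share the same metal sources.

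That matters because a true apo dimer would suggest that the subunits can pair before receiving a cluster, whereas a zinc-bridged dimer could conceal a monomeric apo protein.

I would describe this as a cluster-free dimer of unknown metal content and hold off placing it in the pathway. I consider zinc bridging a substantial risk, though far from certain. Please add one comparison: treat part of each preparation with EDTA in TCEP and repeat SEC-MALS in chelator-containing buffer, using ICP-MS on treated and untreated protein to verify metal removal. Roughly one zinc per dimer, with conversion to folded monomer on removal, would point to a metal bridge. If the dimer persists when demonstrably metal-free, you can reasonably include it as a candidate intermediate before cluster loading.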